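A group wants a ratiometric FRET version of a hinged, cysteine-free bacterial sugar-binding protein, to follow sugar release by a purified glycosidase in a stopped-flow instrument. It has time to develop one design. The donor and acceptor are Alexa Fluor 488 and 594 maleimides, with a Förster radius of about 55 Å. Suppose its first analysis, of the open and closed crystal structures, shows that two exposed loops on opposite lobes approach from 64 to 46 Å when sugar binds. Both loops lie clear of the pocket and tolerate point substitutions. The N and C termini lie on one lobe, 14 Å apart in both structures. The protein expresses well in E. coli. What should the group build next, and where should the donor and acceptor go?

The loops move from 64 to 46 Å, straddling the Förster radius of 55 Å. That predicts transfer efficiencies of about 0.29 open and 0.74 closed, which is a large change. The termini stay 14 Å apart on one lobe, so dyes there would transfer almost completely in both states and report essentially nothing.

The instrument will really measure red and green light from every dye in the cell. With two cysteines and two maleimides, about half the fully labelled molecules will carry two donors or two acceptors. These add a steady background, as does direct excitation of the acceptor, which compresses the ratio change without removing it. The two mixed orientations span the same distance and should respond alike. For a calibrated ensemble measurement, I see no need for orthogonal labelling chemistry.

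Flexible linkers will blur the distances, but are unlikely to erase an 18 Å movement, and on exposed loops they should help average the dye orientations. Local quenching could change on closure, though that would also follow sugar binding and enter the calibration. Interference with the pocket seems unlikely given where the loops sit, and a purified enzyme brings little fluorescence of its own.

Closure itself could mislead, because the protein responds to anything that fits its pocket, possibly including the uncleaved substrate. It could also lag behind release if binding is slow or requires the sugar to mutarotate. Neither possibility favours different dye positions, but both affect what a trace means.

I would build the double cysteine mutant, with one outward-facing substitution in each loop, label it with a balanced mixture of Alexa Fluor 488 and 594 maleimides, and remove free dye. Either dye can occupy either loop. I would calibrate against sugar with and without substrate, and confirm that doubling the glycosidase doubles the initial rate. I am confident this will give a useful sensor, though probably with a smaller swing than calculated.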